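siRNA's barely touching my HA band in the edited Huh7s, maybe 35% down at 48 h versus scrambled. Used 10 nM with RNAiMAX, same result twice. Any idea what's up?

My best bet is a stable protein that hasn't cleared by 48 hours. RT-qPCR at 24 to 48 hours, with a validated positive control siRNA alongside, will separate the main causes.

1. If the mRNA is down 80% or more, the protein probably just needs longer. Blot at 72 and 96 hours, retransfecting at 48 hours for the later harvest.

2. If the positive control also fails, delivery is poor. Reverse transfect at 30 to 50% confluence with 20 to 25 nM siRNA and 5 to 7.5 µL RNAiMAX per six-well plate well, complexed in Opti-MEM.

3. If only the control works, the siRNA is weak or misses the edited transcript. Map its site onto your knock-in, since recoding can destroy it and a cassette with its own polyA signal removes the native 3' UTR from the message. Try two or three others against shared coding exons, and use a tag-specific qPCR primer.

4. If the mRNA falls but the band persists at 96 hours, check the band's identity against parental Huh7 lysate. Some Cas9 vectors also carry HA, which matters if yours is still expressed and the band is around 160 kDa (130 kDa for SaCas9).

Load 100, 50 and 25% of your scrambled lysate next time, because saturated ECL can make a good knockdown look feeble. If the protein really is too stable, a dTAG degron is the fallback.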